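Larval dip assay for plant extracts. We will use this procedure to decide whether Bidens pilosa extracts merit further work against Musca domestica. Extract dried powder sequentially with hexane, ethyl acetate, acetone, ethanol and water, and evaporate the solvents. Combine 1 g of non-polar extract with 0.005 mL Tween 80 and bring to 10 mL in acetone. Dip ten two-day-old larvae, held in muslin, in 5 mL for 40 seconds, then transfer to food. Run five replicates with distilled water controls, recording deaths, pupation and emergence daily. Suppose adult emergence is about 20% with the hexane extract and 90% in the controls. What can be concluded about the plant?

A dip exposes larvae to the solvent as well as the extract. Here the extract is made up to volume in acetone, so young larvae spend 40 seconds in roughly 90% acetone. That can strip cuticular lipids, dehydrate them and plausibly cause much of the loss by itself. Water controls receive none of this exposure.

The fall from 90% to 20% emergence shows that the mixture is harmful, but it cannot be credited to Bidens pilosa. Repeat with a matched acetone and Tween 80 control. If that control does poorly, switch to a tolerated, mostly aqueous emulsion. The plant merits further work if emergence falls dose-dependently below that of its vehicle control.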